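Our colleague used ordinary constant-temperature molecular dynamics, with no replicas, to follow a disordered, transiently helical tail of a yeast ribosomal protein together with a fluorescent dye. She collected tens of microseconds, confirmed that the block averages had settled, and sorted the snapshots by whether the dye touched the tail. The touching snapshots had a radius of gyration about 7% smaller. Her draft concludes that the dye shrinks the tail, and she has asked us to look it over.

Most people would sort the snapshots this way, but detached snapshots come from a finite, dye-containing trajectory, with or without replicas. They may be around 1 Å more expanded than the tail simulated alone, which could explain the entire shrinkage despite settled averages. She should run a dye-free simulation with matching force field, box, temperature and length, then compare both sets against it using blocking errors. Only the bound-versus-dye-free difference measures shrinkage on binding. She should also map size against helicity, since compact helical conformations can become commoner at unchanged mean size.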